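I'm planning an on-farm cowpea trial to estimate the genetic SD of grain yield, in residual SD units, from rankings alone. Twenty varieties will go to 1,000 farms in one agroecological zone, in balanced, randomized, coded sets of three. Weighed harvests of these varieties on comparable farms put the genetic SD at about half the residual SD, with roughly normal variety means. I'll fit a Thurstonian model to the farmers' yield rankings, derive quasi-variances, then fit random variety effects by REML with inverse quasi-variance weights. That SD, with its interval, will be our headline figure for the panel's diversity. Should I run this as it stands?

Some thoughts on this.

Rankings discard yield units, but a Thurstonian model recovers variety differences relative to within-farm noise, which is the scale wanted. Each variety appears on about 150 farms, giving a standard error of roughly 0.1 residual SD against a true spread near 0.5. With that modest spread, no variety should win or lose nearly every comparison, so runaway estimates are unlikely. The balanced, well-connected design should also make quasi-variances a good approximation, and roughly normal means suit the random effects model.

Reputation could create apparent yield differences, but coding and randomization largely remove that route. Real differences could cancel if varieties swapped order across environments, but the trial covers one zone and the weighed harvests already show a clear average signal on comparable farms. Farmers' misjudgments would add to the residual and shrink the ratio. However, judgment error with an SD half that of the plot residual would only move 0.5 to about 0.45. That is small beside the uncertainty from having twenty varieties, which gives a 95 percent interval of roughly 0.37 to 0.74.

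The second stage also looks sound. Sampling variance is only around 4 percent of the genetic variance, so imperfect weights should barely affect the result. As usual with one estimate per variety, the quasi-variances must be treated as known by fixing the REML residual scale at one, and the Thurstonian scores should be expressed with unit error variance per plot.

Yes, the trial can be run as it stands. It is likely to give a sound headline estimate of the genetic SD in farmer-ranked yield.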